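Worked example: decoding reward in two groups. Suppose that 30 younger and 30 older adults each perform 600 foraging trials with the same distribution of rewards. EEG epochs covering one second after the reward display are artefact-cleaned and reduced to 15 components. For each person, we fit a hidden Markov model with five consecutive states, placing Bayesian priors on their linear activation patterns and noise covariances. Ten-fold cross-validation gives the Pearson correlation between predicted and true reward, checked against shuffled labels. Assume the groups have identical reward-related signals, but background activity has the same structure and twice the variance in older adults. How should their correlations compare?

Your decoder's accuracy depends on the reward signal relative to background activity. With identical signals and the same noise structure, doubling the variance halves the signal-to-noise power ratio in every direction. Estimating the covariance lets the model weight components sensibly, but it offers no quieter direction in which to recover that loss.

The choice of five states could affect accuracy, since too few would blur distinct patterns and too many would spread the data thinly. To change the ordering, however, that choice would have to suit older adults substantially better. Their underlying signals are identical, so any blurring is shared. Each fit also has 540 training trials for only 15 components, which should support five states comfortably. The priors should have modest influence with that much data, and noisier estimates of patterns and state timing would, if anything, add to the older group's disadvantage.

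You should therefore expect lower correlations in older adults. As a rough guide, an ideal linear decoder has r² = S/(1 + S), where S is the signal-to-noise power ratio. Halving S turns a younger correlation of r into r/√(2 − r²), so 0.30 becomes about 0.22 and 0.50 becomes about 0.38. Both groups can still beat their shuffled baselines, which should sit near zero. The gap would reflect greater background activity alone, even though the reward response is equally strong in both groups.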